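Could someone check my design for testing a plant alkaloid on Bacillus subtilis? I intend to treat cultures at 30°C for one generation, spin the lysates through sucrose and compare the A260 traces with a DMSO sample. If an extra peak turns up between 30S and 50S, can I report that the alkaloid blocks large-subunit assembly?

No, because a drug with another target can add such a peak. Vancomycin gives an unidentified particle near 40S in E. coli at 15°C after about one untreated doubling. That is known from one condition only, so check Bacillus yourself.

Measure doubling time and minimum inhibitory concentrations (MICs) at 30°C. Run DMSO, a cell-wall drug and a translation inhibitor alongside the alkaloid, matching times and MIC multiples. Add [14C]-uridine at dosing, and read radioactivity and A260 early and at one doubling. If the cell-wall drug shares your peak, try earlier samples.

Next, compare unprocessed 23S rRNA with matching DMSO fractions by primer extension, and look for assembly factors and missing late proteins by mass spectrometry. Wash out the drug and chase with a 1000-fold excess of unlabeled uridine, beside a DMSO chase. Productive precursors become 50S and 70S, while persistence settles nothing. These tests aren't proven to distinguish vancomycin's particle.

Report a specific block only if controls, composition and chase agree, and bulk translation, cell-free translation and ribosomal protein synthesis remain intact.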